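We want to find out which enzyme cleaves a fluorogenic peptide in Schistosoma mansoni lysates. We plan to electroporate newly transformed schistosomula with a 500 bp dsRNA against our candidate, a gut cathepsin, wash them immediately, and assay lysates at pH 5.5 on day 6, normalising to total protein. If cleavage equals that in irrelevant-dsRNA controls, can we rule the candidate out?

That inference assumes that a fleeting exposure removes the enzyme. When a method ordinarily includes prolonged contact with a reagent, the contact may be what makes it work, and cutting it short leaves the target largely intact.

Your washed worms could retain nearly all their cathepsin, so you might exclude the right enzyme. Pulsing and washing achieves only 0–15% knockdown of gut transcripts, against about 50% in the tegument. Soaking alone reaches roughly 75% or more in both, probably because the young gut promptly ingests dsRNA.

Skip the pulse, and keep about 400 worms in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA for six days. Other groups' experience is mixed, so confirm knockdown by qPCR with primers outside the dsRNA region. Count unchanged cleavage against the candidate only once you have shown that its protein has fallen too.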